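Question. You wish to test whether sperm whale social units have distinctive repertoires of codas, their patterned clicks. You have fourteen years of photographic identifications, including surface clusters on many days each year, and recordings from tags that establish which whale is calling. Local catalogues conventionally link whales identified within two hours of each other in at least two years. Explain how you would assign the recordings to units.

Model answer. Attributing a coda to the wrong caller would usually be the chief difficulty, but the tags settle that.

The harder issue is that one fixed classification must cover a long period in which membership could change. A criterion that only collects evidence of togetherness gives no weight to time spent apart, so its groups can grow but never divide.

The conventional rule could thus combine two units years before they became close companions, or conceal matrilines that often travel separately. If their repertoires differ, the mixture would inflate variation within units and blur the distinctions being tested. Searching for a lone bridging link is insufficient, because whole sets become linked when they meet.

I would use the rule for provisional units only, without consulting the codas, and examine association year by year before fixing them. That means daily half-weight indices for whales sharing a cluster, yearly modularity, with values above about 0.3 suggesting subdivision, and counts of days together and apart. Subsets that fluctuate would remain labelled modules of one unit. Subsets that progress from separation to lasting company would retain their original identities, with the merger dated and each recording marked as preceding or following it.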